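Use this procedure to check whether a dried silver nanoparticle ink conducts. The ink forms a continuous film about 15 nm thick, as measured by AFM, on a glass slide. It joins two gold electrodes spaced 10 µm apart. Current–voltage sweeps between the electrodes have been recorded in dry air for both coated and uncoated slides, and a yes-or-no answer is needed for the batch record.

Read these sweeps in the ordinary way. A thickness of 15 nm would matter if a tip were pressing on the film above a conductive substrate. There, leakage can pass for conduction up to about 20 nm, and reference particles are needed to set a minimum height. Evidence on that limit is mixed, so check it locally for any such measurement. Here, current travels 10 µm sideways over glass, and the height cutoff does not apply.

1. Inspect the uncoated slide's curve, because it shows the background from the glass, cables and amplifier.
2. Confirm that the coated slide's current stays within the amplifier's range, because clipping distorts the slope.
3. Fit G = dI/dV near zero bias for both slides, so that a constant current offset does not affect the comparison.
4. Record the film as conducting if its slope clearly exceeds background, because the ink provides the added path between the electrodes.
5. If it does not, look for cracks or poor electrode contact before rejecting the batch, since either can interrupt a conducting film.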